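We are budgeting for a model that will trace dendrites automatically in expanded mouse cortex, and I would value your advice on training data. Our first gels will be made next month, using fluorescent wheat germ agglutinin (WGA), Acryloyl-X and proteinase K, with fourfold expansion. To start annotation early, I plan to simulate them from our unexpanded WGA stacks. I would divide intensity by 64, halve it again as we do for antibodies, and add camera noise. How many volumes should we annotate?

Hold off on annotation, because those simulations probably show signal you will not have. Acryloyl-X anchors lysine-poor WGA badly, so the antibody factor does not apply. Prepare real training volumes with biotinylated WGA, then acrylamide-modified streptavidin, which must bind before gelation to be built into the network. After digestion and protease washout, detect it with a biotin-coupled fluorophore. Findings elsewhere are inconsistent, so confirm the gain against directly stained and no-WGA sections. Annotate a small expanded batch and add volumes until held-out accuracy levels off. Aim for major dendrites, since the finest axons will probably remain untraceable.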